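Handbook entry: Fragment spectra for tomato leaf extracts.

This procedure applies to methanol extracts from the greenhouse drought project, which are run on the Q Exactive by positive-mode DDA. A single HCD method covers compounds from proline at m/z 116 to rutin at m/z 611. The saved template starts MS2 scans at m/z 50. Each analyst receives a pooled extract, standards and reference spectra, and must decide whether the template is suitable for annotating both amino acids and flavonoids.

1. Confirm the instrument first. On an Orbitrap Fusion, HCD fragments beyond about five times the first mass can be faint, so a start of 50 harms precursors above roughly 250. There, a general method starts near 85 and collects smaller fragments separately. This project uses a Q Exactive, where 50 works.

2. Keep the template's first mass. Raising it to 85 would discard proline's diagnostic fragment at m/z 70 for no expected gain.

3. Acquire the standards at stepped normalized collision energies of 10, 30 and 50%. Adjust toward a surviving precursor at 15–45% of the base peak, since that usually marks an informative spectrum.

4. Compare each standard head-to-tail with its reference over their shared mass range, so that unscanned regions do not count as mismatches. Inspect rutin separately, because good amino acid matches say little about large compounds. Then run the extracts.

5. If the project ever moves to a Fusion, test a heavy standard at several first masses. Labs differ on whether they see the loss, so it needs local confirmation.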